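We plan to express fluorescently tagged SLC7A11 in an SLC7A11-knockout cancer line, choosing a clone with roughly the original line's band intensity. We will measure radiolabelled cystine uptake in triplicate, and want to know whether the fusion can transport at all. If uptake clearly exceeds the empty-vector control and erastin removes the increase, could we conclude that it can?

Your fusion depends on something that other proteins also use, and such sharing can keep a component below its potential. Enzymes fixed together to yeast lipid droplets, for instance, can make less product than the best one fixed there singly, probably for lack of space. Similarly, introduced SLC7A11 tends to give less uptake than an equal band of native protein, probably because other transporters compete for SLC3A2. Anyone reproducing a natural activity level must therefore match uptake and expect to need more protein.

To mislead you, though, that shortfall would have to bear on your claim, and you are asking only whether transport occurs. A scarce partner could shrink the signal, but it could not make a dead fusion import cystine in cells with no native SLC7A11. So yes, that result would show that the fusion transports. Use the clone and controls as planned.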